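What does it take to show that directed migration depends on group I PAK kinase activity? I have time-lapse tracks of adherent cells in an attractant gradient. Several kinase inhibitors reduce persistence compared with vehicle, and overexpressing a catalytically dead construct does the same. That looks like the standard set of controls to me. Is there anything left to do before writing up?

Yes, find out whether the defect survives when PI3K is inhibited too. Your controls address off-target effects, but they all leave inactive PAK in the cell. In fibroblasts, that protein appears to accumulate with its partners and act as a scaffold for excess PI3K signalling. The resulting actin waves and broad lamellipodium may override external cues. All your reagents could thus share one on-target gain of function, and damping PI3K can bring gradient-induced persistence back.

This may not hold in your cells. The literature is mixed, some cancer lines respond with less phospho-AKT, and the migration evidence is limited to a single fibroblast system and one imperfectly selective PI3K drug. Check it as follows.

1. Treat with vehicle or PAK inhibitor, matching your assay's concentration and timing. Quantify the phospho-AKT to total AKT ratio, cell spreading and cortactin rings in no fewer than 100 cells per replicate. A higher ratio, altered spreading or extra rings may signal PI3K excess. A lower ratio cannot rule out local PIP3 patches, so proceed either way.
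2. Set up four arms: vehicle, PAK inhibitor, LY294002 (initially 10 µM) and both. Start tracking an hour after dosing, with and without a gradient in every arm.
3. For tracks of equal duration, compute persistence = net displacement/path length. Each arm's response is its persistence in the gradient minus its persistence without one. Keep speed and gradient alignment as separate outcomes.
4. Look at LY294002 alone. If the response is gone, the rescue test tells you nothing. If it remains, compare the gap between vehicle and PAK inhibitor with the gap between LY294002 and both.
5. Verify that the combination reverses any excess seen in step 1 and that PAK is still blocked, retuning doses as needed.

If the gap closes, the response can run without PAK catalysis when PI3K is inhibited. If it narrows, PI3K probably accounts for part. If it persists despite verified suppression, you have support for a direct requirement, though no proof.

With spare resources, knock down PAK1 and PAK2, with and without drug. A phenotype caused by inactive PAK should be absent with knockdown alone, and knockdown should weaken the drug's effect.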